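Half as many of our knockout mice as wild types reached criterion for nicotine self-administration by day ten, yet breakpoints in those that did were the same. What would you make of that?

My best guess is that the knockout slows acquisition or reduces sensitivity to nicotine at your training dose, with motivation largely intact once the behavior is established. I'd be cautious about that second part, though. You compared breakpoints only in mice that passed, so you may have selected the knockouts most like wild types. Check the numbers as well, since 12 of 16 versus 6 of 16 is not significant by Fisher's exact test.

Start with the data you have. Plot daily infusions and both levers for every mouse, note which criterion each failed, and analyze time to criterion with nonacquirers censored, after excluding failed catheters. Knockouts that are still climbing at day ten suggest a delay. Flat, indiscriminate responding with low intake suggests weak reinforcement, but with substantial intake it may just mean that pressing both levers earns enough drug at a low ratio. Early intake followed by avoidance suggests aversion. A good lever preference with too few infusions could even mean greater sensitivity, with the mice needing less drug. Check too that patency losses were similar between genotypes.

For the next cohort, I'd use littermates, extend training to about 20 sessions, and run progressive ratio in every patent mouse. If the knockouts catch up, it is a difference in rate. Rats with good intake sometimes discriminate only once the ratio rises. That is uncertain in mice, so check by stepping up the fixed ratio in both genotypes. Count those that then reach 2:1 over a preset window as late acquirers, and report acquisition and breakpoints with and without them. Then compare doses, such as 0.01, 0.03 and 0.1 mg/kg per infusion as free base, in counterbalanced order. Rescue at a higher dose points to reduced sensitivity, and better responding at a lower one points to increased sensitivity or aversion. If catheter life is limiting, prioritize the doses.

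Two controls would make this interpretable. Food or sucrose acquisition in separate mice tests for a general learning or motor problem. A saline group of each genotype with the same cues matters because mice will work for cue lights alone, so equal, low breakpoints might not reflect nicotine in either genotype. Use those groups to set your intake threshold too.

For now, I'd report that fewer knockouts met criterion by day ten and that no breakpoint difference was detected among those that did, giving the confidence interval. I wouldn't yet claim that motivation is unaffected.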